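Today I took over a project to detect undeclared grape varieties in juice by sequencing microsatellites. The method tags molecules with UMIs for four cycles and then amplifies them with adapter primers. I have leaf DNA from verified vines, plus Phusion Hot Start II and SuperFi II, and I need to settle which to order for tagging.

Repeats slip during copying at rates that fidelity ratings do not predict. Both enzymes proofread and have DNA-binding domains, yet SuperFi II can produce roughly double the stutter. The tagging enzyme can outweigh the adapter enzyme even in raw reads, and consensus keeps the ratio because families inherit early slips.

So I will tag identical leaf DNAs with each, fix the adapter enzyme, and compare one-repeat-short reads over assigned reads per locus, before and after consensus. Phusion is my provisional favorite, but the sparse evidence may not transfer to grape repeats.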